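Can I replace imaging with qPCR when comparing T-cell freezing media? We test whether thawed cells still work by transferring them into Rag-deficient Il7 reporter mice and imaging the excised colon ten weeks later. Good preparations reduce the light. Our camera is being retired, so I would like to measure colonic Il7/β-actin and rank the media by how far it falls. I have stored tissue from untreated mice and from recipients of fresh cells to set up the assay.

That ranking could favor your worst medium, since working T cells can push Il7/β-actin up.

Your camera has mainly been tracking the amount of epithelium. Spare IL-7 makes this IL-7-producing layer overgrow, and functional T cells consume the excess and return it toward normal. A normalized assay is nearly blind to that shrinkage because target and housekeeping transcripts are lost together. Consumption also appears to weaken negative feedback on Il7 through the IL-7 receptor, leaving a darker colon with a somewhat higher ratio.

The closer replacement is histology. Score crypt height, producers per crypt and Ki67, and confirm engraftment by flow cytometry.

Not every lab sees the same pattern, so test your stored samples before adopting qPCR. Calculate (recipient light ÷ untreated light) ÷ (recipient producers ÷ untreated producers), and check that Il7/β-actin moves the same way. Then score media by resemblance to fresh cells, bearing in mind that a modest rise may rank them poorly. Flag inflamed colons, where leukocyte RNA can lower the ratio.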